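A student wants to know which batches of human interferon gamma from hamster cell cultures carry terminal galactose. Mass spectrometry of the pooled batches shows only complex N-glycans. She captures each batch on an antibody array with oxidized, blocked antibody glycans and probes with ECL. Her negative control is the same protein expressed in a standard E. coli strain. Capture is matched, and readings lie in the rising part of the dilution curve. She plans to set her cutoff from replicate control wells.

Question 1: When can a control without galactose give a misleading cutoff?

The risk arises with yeast-expressed protein carrying high-mannose glycans. ECL, GSL-1 and EEL can bind such material, and ECL and GSL-1 signals can exceed those of a galactosylated form, hiding real positives. Findings are mixed across laboratories, so any particular yeast preparation needs checking against buffer-only spots.

Question 2: Does that concern apply to her control?

It does not. Standard E. coli expression strains do not glycosylate this protein, so her control has no yeast glycans, or any others, for ECL to bind. It reports the background from the polypeptide and the capture spot, which is what she needs. Her batches also show no high-mannose glycans to confuse the reading.

Question 3: How should she proceed?

She should go ahead as planned. After the routine look at control wells beside buffer-only spots, she calculates the control mean plus three standard deviations. Batches above that value are ECL-positive, which she can read as terminal galactose where the mass spectra support it. She has no reason to replace her control.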